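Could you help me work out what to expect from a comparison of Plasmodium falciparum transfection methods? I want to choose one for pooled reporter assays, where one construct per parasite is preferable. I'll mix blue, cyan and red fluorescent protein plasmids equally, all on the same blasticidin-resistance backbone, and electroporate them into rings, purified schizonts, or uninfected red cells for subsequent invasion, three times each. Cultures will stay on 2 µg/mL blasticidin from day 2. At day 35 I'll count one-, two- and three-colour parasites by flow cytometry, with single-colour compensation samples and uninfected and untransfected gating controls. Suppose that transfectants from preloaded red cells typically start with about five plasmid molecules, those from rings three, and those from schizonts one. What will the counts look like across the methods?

Let's draw plasmids at random from three equal pools. With five molecules, we get about 1% one-colour, 37% two-colour and 62% three-colour founders. With three, we get 11%, 67% and 22%. With one, every founder has a single colour.

Now we add five weeks of culture. Episomes segregate unevenly, and blasticidin selects for resistance regardless of colour, so colours can be lost. However, the drug also favours multiple copies, and plasmids can travel together as concatemers. Erasing the ranking would require nearly complete sorting to single colours, so compression is more likely. Amplifying one founding plasmid cannot create another colour.

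Could shared medium supply one through vesicles? Transfer would have to establish new episomes in a sizeable fraction of parasites. It is probably rare, and already resistant recipients gain little. Leftover preloaded cells are also quickly consumed or diluted with fresh blood.

Then we consider the labels and the red cell itself. Blue and cyan overlap, which our compensation samples address. Two parasites in one cell can mimic a multicolour parasite, but at low parasitaemia that should add only a small background.

We should therefore expect preloading to give the most two- and three-colour parasites, rings an intermediate share, and schizonts overwhelmingly single colours, split among blue, cyan and red. Day 35 counts for the first two methods will probably contain considerably more single-colour parasites than our starting calculation. For one construct per parasite, we choose schizonts.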